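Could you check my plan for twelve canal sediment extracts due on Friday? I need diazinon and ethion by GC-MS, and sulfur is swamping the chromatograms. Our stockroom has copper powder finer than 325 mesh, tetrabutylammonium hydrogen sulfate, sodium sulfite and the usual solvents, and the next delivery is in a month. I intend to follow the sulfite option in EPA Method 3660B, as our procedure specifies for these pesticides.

Go ahead with the tetrabutylammonium sulfite cleanup. The method warns that copper powder can degrade diazinon and ethion, and fine powder is exactly what you have.

That warning misleads people when they extend it to coarse, 10–40 mesh granules. Once acid-activated and thoroughly rinsed, those leave most of both pesticides intact in solvent, even after a night in the refrigerator. Your particles are smaller than about 45 µm and expose far more surface per gram, so you cannot count on that gentleness.

Follow your written procedure, and take a blank and triplicate spikes through it, since sulfite recovers some compounds poorly and can bring in plasticizers. Add internal standard afterward and divide each analyte response by its response. Percentage recovery is 100 times the treated ratio divided by the untreated ratio. Also spike one canal extract, subtracting what it already contained, and make sure the sulfur signal at m/z 64 and 256 disappears. If those checks meet your usual limits, run the batch and report it.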